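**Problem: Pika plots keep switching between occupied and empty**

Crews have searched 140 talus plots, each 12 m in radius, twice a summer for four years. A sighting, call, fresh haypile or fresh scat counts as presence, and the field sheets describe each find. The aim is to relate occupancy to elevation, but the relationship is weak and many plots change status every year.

**Possible cause:** Misplaced calls and old sign judged fresh make empty plots look occupied.

**Fix:** Grade each observation. Treat confident sightings and fresh, mucus-bound scat as unambiguous, and calls, lone haypiles and other fresh scat as ambiguous. Fit y_s ~ Bernoulli(z·p_s + (1−z)·f_s), where z is that summer's occupancy and each sign s has its own true (p) and false (f) detection probabilities. Set f to zero for unambiguous records, so confirmed plots separate the rates. Splitting signs without allowing false detections achieves little. If confirmations are few, check sensitivity to priors.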